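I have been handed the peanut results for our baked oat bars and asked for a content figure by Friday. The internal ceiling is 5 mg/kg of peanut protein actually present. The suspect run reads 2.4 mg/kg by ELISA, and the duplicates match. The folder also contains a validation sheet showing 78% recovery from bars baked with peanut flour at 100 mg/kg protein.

That sheet describes bars twenty times above our ceiling. I cannot assume its recovery holds lower down, however well my duplicates match. Baked egg recovery can roughly halve at trace levels. I don't know whether peanut follows suit, but halving would turn an apparent 3 mg/kg into about 6.

I will hold the run, add peanut flour before baking to give 0, 2.5, 5, 10 and 25 mg/kg protein in finished bars, and assay everything together. My figure will come from interpolating between the two references that read either side of 2.4.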